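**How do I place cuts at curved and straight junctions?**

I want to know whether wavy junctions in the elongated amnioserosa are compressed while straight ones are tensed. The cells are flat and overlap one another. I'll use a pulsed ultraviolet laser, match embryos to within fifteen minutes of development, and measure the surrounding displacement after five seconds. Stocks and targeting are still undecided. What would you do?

**Best answer**

People will warn you that mechanics change with age, but your staging covers that. Think instead about selecting sites by their appearance in one plane. The laser injures material below that plane as well, so two classes of site can differ in collateral damage as well as in the property you meant to compare.

Amnioserosa nuclei often protrude beyond their own apical outline and sit beneath junctions. The tissue usually moves inward when cut, but nuclear hits are associated with outward movement, for reasons that remain unknown. A few such hits among your straight junctions would look like just the tension that you're hoping to find.

Image histone-RFP together with cadherin-GFP, because an outline alone won't directly show nuclear damage. Measure how far damage spreads in pilot cuts. Then, just before each shot, take a stack down through the nuclei and leave at least that clearance from all of them, using the same rule for both junction shapes.

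Check the nuclei again afterwards, with the scorer unaware of the direction of movement, and report hits separately. Consider straight junctions tensed only if they move outward when no nucleus has been struck.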